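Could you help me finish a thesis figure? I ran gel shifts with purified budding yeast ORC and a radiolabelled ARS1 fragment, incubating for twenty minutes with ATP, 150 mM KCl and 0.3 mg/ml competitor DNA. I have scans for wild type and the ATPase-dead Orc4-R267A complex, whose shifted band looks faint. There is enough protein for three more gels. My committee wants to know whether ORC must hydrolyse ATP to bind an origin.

A figure made from those lanes would wrongly suggest that binding requires hydrolysis. In your buffer, expect ATP to improve wild-type binding about sevenfold and to do nothing for R267A. Its reputation for normal binding comes from gentler footprinting conditions.

Build the figure around wild type with ATP versus wild type with ATPγS, which suppresses hydrolysis while preserving binding. Use your remaining gels as replicates of this plan.

1. Run both complexes with ATP, with ATPγS and without nucleotide, treating the last mixes with apyrase before ORC goes in.
2. Add control lanes containing an Orc1 Walker A mutant or ARS1 with a disrupted ORC site.
3. Quantify the single-ORC band as shifted/(shifted + free), setting wild type with ATP to 1 on each gel.
4. Calculate each protein's plus-ATP to minus-ATP ratio below saturation. A ratio around one indicates lost stimulation.

If wild type binds well in ATPγS while R267A stays faint, report a binding defect of the mutant that lost hydrolysis does not explain. Should you lengthen the incubation, check for slow ATPγS turnover.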